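A laser draws a line of damage across a nucleus, and a glowing splicing factor barely responds. Express more of it, or halt splicing, and the line lights up. Probably the protein was able to bind all along, but was employed elsewhere.

Now picture a computer estimating two similar T cell populations from tumour RNA. A few enormous gene readings steer their overlapping signal to one population, and the other sinks. There is no common mechanism here, only common bookkeeping: what goes to one destination is missing from another.

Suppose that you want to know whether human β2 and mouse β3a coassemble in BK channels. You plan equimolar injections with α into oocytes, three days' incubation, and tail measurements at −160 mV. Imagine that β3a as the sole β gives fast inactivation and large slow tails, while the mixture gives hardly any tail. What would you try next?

Notice that something works until it has to share, which suggests that it is being outbid. Sites on α are our pool of splicing factor, and β3a is our sinking population. You could wrongly abandon coassembly with too little β3a incorporated to test it.

The laser example suggests enlarging the pool, but changing α doesn't remove this bias, whose cause is unknown. Nor does remaking the RNA. Equimolar mixtures simply look like β2, even though β3a inactivates faster.

So shift the odds. Keep β2:α around one, and inject four, eight, twelve and twenty-four times as much β3a as β2. Fit a single β2 advantage across that whole series, and test your assembly models with the effective ratios it gives you.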